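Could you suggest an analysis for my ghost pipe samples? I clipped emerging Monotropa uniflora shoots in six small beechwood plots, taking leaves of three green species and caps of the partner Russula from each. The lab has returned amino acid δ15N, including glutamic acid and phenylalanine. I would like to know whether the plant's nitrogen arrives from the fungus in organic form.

Keep the two amino acids separate. In such plants, phenylalanine can climb roughly 10–20‰ above the fungus while glutamic acid stays close, so their difference, and any trophic position built on it, misleadingly resembles an autotroph's.

Within each plot, calculate ghost pipe minus the green plants' mean, and ghost pipe minus Russula, for each compound. Organic uptake is supported when both clearly exceed the variation among green plants and phenylalanine gains more over Russula. Few fungal offsets have been measured, so check that yours recur across plots.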